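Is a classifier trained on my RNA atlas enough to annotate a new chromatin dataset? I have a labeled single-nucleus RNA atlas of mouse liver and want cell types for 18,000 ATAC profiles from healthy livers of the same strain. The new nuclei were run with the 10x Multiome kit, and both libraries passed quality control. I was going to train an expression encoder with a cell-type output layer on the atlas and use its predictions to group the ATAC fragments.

Multiome reads RNA and accessibility from the same nucleus, linked by its barcode. Training on RNA labels becomes a concern when unpaired ATAC cells must receive those labels through a learned alignment of the two assays. Your nuclei have their own RNA, so no such alignment is needed.

Go ahead with your classifier. Process both expression datasets consistently, train on the atlas, predict from each new nucleus's RNA, and attach that label to its ATAC fragments by barcode. Check markers, doublets and batch effects as you normally would.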